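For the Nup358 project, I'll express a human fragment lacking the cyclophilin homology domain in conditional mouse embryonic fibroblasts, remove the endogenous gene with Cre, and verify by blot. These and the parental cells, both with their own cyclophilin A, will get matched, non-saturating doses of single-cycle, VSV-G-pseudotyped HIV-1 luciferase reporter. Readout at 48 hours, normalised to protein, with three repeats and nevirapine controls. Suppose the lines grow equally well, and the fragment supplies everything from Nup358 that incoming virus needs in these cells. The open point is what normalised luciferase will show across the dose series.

If the fragment supplies everything incoming virus needs from Nup358, then docking, nuclear import and integration should proceed equally well in both lines. VSV-G gives them the same entry route, and both retain cyclophilin A, so I have no reason to expect a difference earlier in infection. Equal growth also means that normalising to protein should not introduce one.

I do wonder whether mouse cells will give enough signal, since their cyclin T1 supports Tat poorly. That lowers LTR-driven expression in both lines alike, and would only spoil the comparison if readings fell to background. Luciferase is sensitive enough that I would expect this at the lowest doses at most, and the nevirapine wells will reveal that floor, including any luciferase carried in with the inoculum.

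Could losing the cyclophilin homology domain change expression after integration, perhaps by shifting integration sites? That is possible, but it would have to alter average output across many independent proviruses appreciably. With the virus's Nup358 requirements met and the cells growing normally, I think any such effect would be small.

I therefore expect normalised luciferase to rise roughly in proportion to dose in both lines, with essentially overlapping curves and a test-to-parental ratio near one at each dose above background. Nevirapine should reduce both to near background. Because the doses are non-saturating, that agreement would be informative, showing that the Nup358 cyclophilin homology domain is dispensable for single-cycle infection in these mouse fibroblasts.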